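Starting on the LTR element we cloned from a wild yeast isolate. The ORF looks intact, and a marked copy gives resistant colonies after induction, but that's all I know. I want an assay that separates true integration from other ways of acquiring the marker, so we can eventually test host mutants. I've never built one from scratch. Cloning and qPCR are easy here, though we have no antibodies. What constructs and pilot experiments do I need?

Compare your marked element with two catalytic mutants, one in integrase (a DDE aspartate) and one in reverse transcriptase (the YXDD motif). Use an inducible promoter on a counterselectable URA3 plasmid. Make the marker antisense, interrupted by an intron spliceable only from the element's transcript, so resistance requires reverse transcription.

Pilot four transformants each, with and without induction, for two and four days at 22 and 30°C. Remove the donor on 5-FOA, then count resistant colonies per viable cell.

The reverse transcriptase mutant gives background, the integrase mutant gives cDNA recombination, and the excess in wild type estimates integration. Confirm comparable cDNA by splice junction qPCR, then sequence a dozen insertions for target site duplications. If recombination masks the difference, repeat in a rad52 deletion.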